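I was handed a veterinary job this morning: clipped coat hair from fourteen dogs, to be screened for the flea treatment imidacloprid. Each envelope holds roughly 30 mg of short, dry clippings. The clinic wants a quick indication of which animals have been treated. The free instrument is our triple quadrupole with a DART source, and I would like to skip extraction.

If I grip a tuft in forceps, the gas could singe it and sweep fibres into the inlet, contaminating later runs. Hair needs containing just as powder and dried leaves do. I'll tuck 5 mg into the tip of a twice-folded filter-paper cone and clamp it closed on the gas axis, so that vapour escapes while fibres stay put. I'll start at 350 °C for 30 seconds. I can't assume this transfers to our instrument, so I'll check empty cones and known treated hair first. Trace residues will still need LC-MS/MS.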